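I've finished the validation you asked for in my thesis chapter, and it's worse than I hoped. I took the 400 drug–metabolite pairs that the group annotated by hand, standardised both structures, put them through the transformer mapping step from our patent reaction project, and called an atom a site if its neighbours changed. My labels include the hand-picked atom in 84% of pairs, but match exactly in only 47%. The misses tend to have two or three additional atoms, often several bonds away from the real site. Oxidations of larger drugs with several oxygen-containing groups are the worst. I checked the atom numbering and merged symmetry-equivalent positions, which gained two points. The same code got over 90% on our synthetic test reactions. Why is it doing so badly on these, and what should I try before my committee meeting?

The likeliest cause is that the mapper is outside its training domain. Patent reactions usually list the reagents supplying new atoms, whereas your metabolites gain oxygen from nowhere. A mapper such as RXNMapper can then assign an existing oxygen to the new position and shuffle the others, creating false changes several bonds away. That fits your worst cases, and would explain why the right atom is usually included but the match is seldom exact.

I'd switch to maximum common substructure mapping for these pairs. In RDKit, start with FindMCS, matching elements, allowing any bond order, matching ring bonds only to ring bonds, and setting a timeout of about 30 seconds. Enumerate the matches and keep the one with the fewest bond changes. Label parent atoms that gain or lose a neighbour, or change bond order or hydrogen count. Ring openings and rearrangements will need separate handling. Learned mappers don't all share the weakness, so LocalMapper is also worth trying.

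The second possibility is that your labelling rule differs from the annotators' convention. A dealkylation changes both the carbon and the heteroatom, but people usually mark only the carbon. That explains adjacent extras, and needs one rule per reaction type, whichever mapper you use. Third, standardisation may give parent and metabolite different tautomers or charges, so compare neutralised structures and ignore changes that only move a mobile proton.

To tell these apart, draw 30 misses with their atom maps and count existing atoms mapped into added groups, convention differences and tautomer shifts. Also take a few failed hydroxylations, add an oxygen donor to the reactants and remap. Recovery would support the imbalance explanation, although failure wouldn't exclude it.

If time is short, try AutoSOM, an open tool built for annotating substrate and metabolite pairs, or keep the transformer only where it gives the minimum number of bond changes and review the rest.

Set aside 100 pairs before tuning, ideally grouped by parent drug. Show the committee exact match, precision and recall by reaction type for both methods, with one illustrated failure. List partial and neighbour-only matches separately, because counting any overlap as success rewards a mapper for marking extra atoms. A diagnosed failure to transfer from synthetic chemistry is a useful thesis result.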